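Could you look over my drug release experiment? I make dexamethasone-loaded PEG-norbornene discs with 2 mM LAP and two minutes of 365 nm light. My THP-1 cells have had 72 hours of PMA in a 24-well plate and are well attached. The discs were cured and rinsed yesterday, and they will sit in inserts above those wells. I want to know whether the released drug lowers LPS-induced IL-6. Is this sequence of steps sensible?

Yes, keep your sequence. Differentiating first becomes a concern when THP-1 macrophages are lifted and photopolymerized inside PEG, where they can survive worse than monocytes. Reports on that are mixed, so test it if you ever embed them. Your discs were cured separately, and your cells stay attached below the inserts, so they never experience encapsulation.

Wash out the PMA twice, add fresh medium and the inserts, and stimulate with LPS. Include blank discs, free dexamethasone, and unstimulated wells, then report IL-6 relative to viable cell number.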